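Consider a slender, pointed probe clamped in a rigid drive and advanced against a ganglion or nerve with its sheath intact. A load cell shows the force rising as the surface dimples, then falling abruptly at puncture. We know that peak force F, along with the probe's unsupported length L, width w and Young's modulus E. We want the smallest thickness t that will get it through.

Until puncture, the probe is a column in compression, so it enters only if its buckling load exceeds F. That load is π²EI/(KL)², where I = wt³/12 for t smaller than w, and K describes the end restraints.

If tissue prevented all sideways tip motion, K would be 0.7. On a curved surface, however, contact pushes partly sideways and can make even a sharp point slide. If the point catches, mobile tissue can still travel with it. Restraint varies between attempts, so we take the case with none. The probe then bends into a quarter wave, for which K = 2.

Requiring π²Ewt³/[12(2L)²] > F gives t > [48FL²/(π²Ew)]^(1/3).

Since (2/0.7)² is about eight, this demands eight times the bending stiffness, or twice the thickness, of a pinned design. A severalfold margin on the pinned calculation can therefore still fall short.

Because F grows with thickness, update it and solve again before adding a safety margin. The mechanism is partly inferred, so compare buckling loads on fresh tissue with predictions for K = 0.7, 1 and 2.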